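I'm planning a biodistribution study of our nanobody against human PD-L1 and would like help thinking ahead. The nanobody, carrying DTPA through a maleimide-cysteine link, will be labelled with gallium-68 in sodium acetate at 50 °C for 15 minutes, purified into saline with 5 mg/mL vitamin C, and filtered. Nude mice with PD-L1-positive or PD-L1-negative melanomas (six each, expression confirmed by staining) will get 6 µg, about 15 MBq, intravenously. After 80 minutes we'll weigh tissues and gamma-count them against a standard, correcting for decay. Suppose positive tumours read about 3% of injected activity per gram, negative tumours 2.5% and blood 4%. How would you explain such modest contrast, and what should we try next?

The blood value catches my attention first. A nanobody of about 15 kDa is filtered rapidly by the kidneys, so at 80 minutes I'd expect roughly 1% per gram or less. At 4%, with both tumours below blood, I suspect much of the gallium is travelling on something else.

That leads me to the chelator. DTPA takes up gallium readily and can give good radiochemical purity in the vial, but this open-chain complex is kinetically labile. In plasma, a large excess of transferrin competes for the metal. Gallium transferrin circulates for hours and enters tumours through leaky vessels and transferrin receptors, regardless of PD-L1. With roughly 1.5 to 2 mL of blood, only 6 to 8% of the dose needs to remain circulating that way to explain the reading. Vitamin C limits radiolysis but won't prevent this exchange.

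Could 6 µg be saturating the target, or could heating have damaged binding? About 0.4 nmol is an ordinary nanobody imaging dose, and most nanobodies tolerate 50 °C briefly. Neither saturation nor simple loss of affinity would explain the high blood activity.

My likeliest explanation is therefore loss of gallium from DTPA in vivo, and the 1.2-fold contrast says little about the nanobody itself. I'd switch to maleimide-NOTA or NODAGA on the same cysteine. Before using mice, I'd incubate both conjugates in serum at 37 °C for 80 minutes and run radio size-exclusion chromatography, looking for activity moving to about 80 kDa. I'd then confirm blockable cell binding and run the biodistribution, expecting much lower blood and negative-tumour uptake.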